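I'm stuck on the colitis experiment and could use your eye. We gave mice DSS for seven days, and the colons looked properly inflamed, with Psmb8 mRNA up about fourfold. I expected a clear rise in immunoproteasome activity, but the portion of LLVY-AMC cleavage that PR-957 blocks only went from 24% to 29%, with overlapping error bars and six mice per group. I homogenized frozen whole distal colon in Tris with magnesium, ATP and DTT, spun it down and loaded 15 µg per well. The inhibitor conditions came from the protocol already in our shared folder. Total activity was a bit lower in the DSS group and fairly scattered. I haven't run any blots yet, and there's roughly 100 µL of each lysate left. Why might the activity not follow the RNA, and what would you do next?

My best bet is that the assay is masking a rise, although β5i protein may simply lag the RNA.

- Inflamed colon contains other proteases that cleave LLVY. Add 1 µM epoxomicin controls and express PR-957 inhibition relative to epoxomicin-sensitive activity.
- The inherited dose may miss some β5i or also hit β5. Titrate 10 nM to 3 µM on pooled lysate from each group, preincubating for 30 minutes at 37°C, and look for a plateau. Ask how the dose was chosen, since β1-β2-β5i intermediate proteasomes may need more than pure immunoproteasome, though this is uncertain in mouse colon.
- Epithelial loss and infiltration change what you are sampling, so normalize to a 20S α subunit too.

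Blot first for β5i, β5 and that α subunit, using 15 µg per lane, and aliquot the rest. If mature β5i rose, pursue the assay fixes. If it is flat or mostly precursor, your result is probably real, and I would next try isolated epithelium or a later timepoint.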